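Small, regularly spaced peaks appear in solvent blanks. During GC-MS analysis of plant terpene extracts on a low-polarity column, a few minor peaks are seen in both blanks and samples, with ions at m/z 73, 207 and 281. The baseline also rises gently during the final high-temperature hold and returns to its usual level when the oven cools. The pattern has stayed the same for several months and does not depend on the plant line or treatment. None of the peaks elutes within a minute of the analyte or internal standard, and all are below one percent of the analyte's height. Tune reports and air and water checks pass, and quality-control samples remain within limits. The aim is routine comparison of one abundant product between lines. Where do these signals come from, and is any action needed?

These are siloxanes, a normal background in GC-MS, and no action is needed for your comparison. They are small, stable and well separated from both the analyte and internal standard, and your quality controls show that quantification is sound.

The two signals have slightly different origins:

- The regularly spaced peaks are most likely cyclic siloxanes from the inlet septum or silicone vial caps. They collect on the cool column and elute as a series, each one a repeat unit larger than the last.
- The rising baseline is ordinary column bleed. The stationary phase breaks down slowly at high temperature, giving mainly m/z 207 and 281, and the signal subsides on cooling. Because it is produced continuously, it gives a smooth rise rather than discrete peaks.

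Carry on with the usual septum and liner changes, and keep including a solvent blank in each batch. There is no reason to trim or replace the column or add a bakeout, and prolonged heating would only shorten its life. Provided you integrate a characteristic ion for the product, you don't need blank subtraction either.

It is useful to save a current blank and note the m/z 207 intensity during the final hold, so that you have a reference for later. I would investigate only if the background climbs to several times that level under a comparable tune, a peak encroaches on the analyte or standard, or the quality controls drift.

Should the discrete peaks ever grow, run the oven programme without an injection. If they disappear, suspect the vial caps, solvent or wash vials, and use fresh solvent and caps, since repeatedly pierced caps shed silicone. If they persist, change the septum and liner. A growing baseline instead calls for checking for leaks and a spent oxygen trap before blaming the column.

For now, label the peaks as siloxane background in your processing method so nobody mistakes them for plant metabolites, and continue comparing your lines.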